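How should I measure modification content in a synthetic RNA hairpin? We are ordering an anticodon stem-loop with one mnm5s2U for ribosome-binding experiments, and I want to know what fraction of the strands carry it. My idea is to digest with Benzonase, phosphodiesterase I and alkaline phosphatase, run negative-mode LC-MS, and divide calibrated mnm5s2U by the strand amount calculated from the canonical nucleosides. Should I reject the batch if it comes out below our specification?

**Accepted answer:** Don't reject it on that number alone. With E. coli tRNA, those enzymes release only part of the mnm5s2U as free nucleoside. A few percent persists as a dinucleotide after thorough digestion, and an unknown amount appears as an unidentified species 154 Da above the nucleoside, which likely arises as the dinucleotide is cleaved. Your synthetic hairpin is a different material, so you need to check it. If it behaves similarly, a good batch could look undermodified.

The most useful thing you can do is inspect a full scan of one digest, over all retention times. Pull out 302.082 for the nucleoside, 608.107 for the dinucleotide and 456.1 for the other product, beginning with a tolerance of ±0.2 there. Believe a peak when its isotope distribution fits, it fragments to the modified base, and an enzyme-only control lacks it. Check both heavier ions, because a trace of dinucleotide tells you nothing definite about overall recovery.

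If neither amounts to anything, your calculation is fine. The strand count from canonical nucleosides needs no special treatment in either case.

If they are substantial, you could just state that the modification was detected. To get a percentage, I'd try this first:

1. Work out area divided by response factor separately for each of the three species, add those amounts, and divide by the amount of strands. The nucleoside standard provides only one of the factors. Treating all three as equal gives a semiquantitative estimate.
2. Run several combinations of enzyme amount and incubation length, and look for a constant total.
3. Determine recovery using a known quantity of an oligonucleotide whose modification content is independently established. The batch under test cannot be its own reference, and a free-nucleoside spike skips cleavage altogether. Validate another digestion if recovery is poor.

Record all three species and don't apply a stock correction. Write "at least" beside the free-nucleoside percentage, and hold off rejecting the batch until the other forms are shown to be negligible or have been accounted for.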